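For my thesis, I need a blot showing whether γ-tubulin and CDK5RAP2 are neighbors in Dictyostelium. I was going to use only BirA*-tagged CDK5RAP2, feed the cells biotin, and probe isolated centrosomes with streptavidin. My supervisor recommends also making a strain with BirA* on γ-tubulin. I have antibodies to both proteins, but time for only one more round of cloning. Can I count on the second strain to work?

With the CDK5RAP2 strain alone, you would be arguing from a faint γ-tubulin band, and you might dismiss a real neighbor. Yes, the second strain is the way to get a clear signal. For this pair, with BirA* and isolated Dictyostelium centrosomes, a working γ-tubulin fusion labels CDK5RAP2 strongly. You just need to verify your own construct, as you would any new one.

Above all, don't discard it because its own streptavidin band is weak. γ-Tubulin stays faint even with the ligase attached. It may be a poor biotin acceptor, or it may be scarce in the preparation or exchange with the soluble pool. Your blot won't separate those possibilities, and the plan is the same for all three.

1. Build the γ-tubulin fusion with the same BirA* as your CDK5RAP2 construct, so that the lanes are easy to compare.
2. Confirm by immunofluorescence that both fusions sit at the centrosome.
3. Grow both strains and a BirA*-only control with the same biotin treatment, and isolate their centrosomes in parallel.
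4. Load comparable amounts side by side and probe with streptavidin.
5. Use your antibodies to locate both proteins, remembering that the tagged forms run higher than the native ones.
6. In the γ-tubulin bait lane, look for a CDK5RAP2 band that exceeds the control and is separate from the fusion.

If that lane shows nothing above background, check expression, enzyme activity and the biotin supply. If it shows only other labeled proteins, call the pair unconfirmed in your hands and turn to an independent method, because two negative directions do not prove separation. If the fusion localizes correctly and the CDK5RAP2 band is there, keep the strain and present the pair as neighbors in your thesis.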